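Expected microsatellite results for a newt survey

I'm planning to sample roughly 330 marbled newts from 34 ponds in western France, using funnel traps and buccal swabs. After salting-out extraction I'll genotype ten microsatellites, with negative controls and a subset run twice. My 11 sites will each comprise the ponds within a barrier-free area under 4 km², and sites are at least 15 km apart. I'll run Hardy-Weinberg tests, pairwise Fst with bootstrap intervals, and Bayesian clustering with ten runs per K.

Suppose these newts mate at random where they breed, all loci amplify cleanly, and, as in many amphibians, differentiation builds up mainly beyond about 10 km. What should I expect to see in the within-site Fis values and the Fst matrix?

Fis measures the shortage or excess of heterozygotes relative to random mating. With random mating and clean amplification, neither inbreeding nor null alleles should raise it. The remaining question is whether pooling about three ponds per site could do so, because combining genetically distinct groups creates a heterozygote deficit, the Wahlund effect.

That deficit would be roughly equal to the Fst among the pooled ponds, so it matters only if neighbouring ponds differ appreciably. Within a compact, barrier-free area under 4 km², ponds will generally be a few hundred metres to two or three kilometres apart. That is well below the 10 km scale at which you assume differentiation develops. An among-pond Fst of, say, 0.01 would add only about 0.01 to Fis. With about 30 newts and ten loci per site, the sampling error on multilocus Fis is roughly 0.03 to 0.05, so such a contribution would be lost in the noise. Treating each site as one population is reasonable.

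Between sites, every distance is at least 15 km, beyond the scale at which gene flow keeps allele frequencies similar. Your sample sizes should detect the resulting differentiation, although its magnitude depends on population sizes, history and marker diversity.

You should therefore see Fis values scattered around zero, some slightly positive and some slightly negative, with intervals that mostly include zero. Of the 110 locus-by-site Hardy-Weinberg tests, up to about five or six may reach P < 0.05 by chance, with no consistent pattern and few or none surviving correction. Most or all of the 55 pairwise Fst values should be positive with bootstrap intervals excluding zero, probably tending to rise with distance. Clustering should broadly follow geography, perhaps merging the least differentiated neighbours. Overall, expect Hardy-Weinberg proportions within sites and clear differentiation between them.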